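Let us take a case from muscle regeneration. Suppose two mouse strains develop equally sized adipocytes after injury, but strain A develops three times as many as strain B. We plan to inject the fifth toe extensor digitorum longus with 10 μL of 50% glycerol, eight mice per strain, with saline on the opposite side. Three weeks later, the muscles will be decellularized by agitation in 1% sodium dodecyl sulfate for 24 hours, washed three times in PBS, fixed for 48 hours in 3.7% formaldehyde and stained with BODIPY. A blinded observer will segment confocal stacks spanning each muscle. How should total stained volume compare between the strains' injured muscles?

Total lipid volume is adipocyte number multiplied by volume per cell, so the starting expectation is a threefold difference. The question is whether processing preserves it.

The main concern is that a day in SDS before fixation could remove or move fat. A 1% solution contains 10 mg of detergent per millilitre. The muscle weighs only a few milligrams, and a few thousand adipocytes, each 30 to 40 μm across, would hold very roughly 0.05 mg of lipid. Detergent is therefore in excess, but its action is selective. SDS dissolves membranes and muscle proteins readily, whereas its small, charged micelles take up long-chain triglyceride poorly and slowly. Large droplets expose little surface for their volume and remain caged in collagenous matrix, which shields them from agitation. Some superficial droplets may escape or merge, but merging conserves volume, and equally sized cells should suffer similar fractional losses. Reducing threefold even to twofold would require strain A to lose an extra third of its lipid relative to strain B, and nothing given suggests that.

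A second concern is that dye or light might fail to reach the centre of the fattier muscles. This muscle slip is roughly a millimetre thick or less, and decellularization removes most of the scattering fibre contents. A small dye can diffuse that distance within tens of minutes to hours, although uptake by droplets slows it. Overlying droplets may dim deeper ones and modestly compress the ratio, but segmented volume only requires them to stay above threshold, and these large, bright objects generally should.

Strain A's injured muscles should therefore show about three times the total BODIPY-stained volume of strain B's, made up of more droplets of similar size. The saline-injected muscles should contain little fat in either strain. Absolute volumes may be somewhat underestimated, but the comparison should hold.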